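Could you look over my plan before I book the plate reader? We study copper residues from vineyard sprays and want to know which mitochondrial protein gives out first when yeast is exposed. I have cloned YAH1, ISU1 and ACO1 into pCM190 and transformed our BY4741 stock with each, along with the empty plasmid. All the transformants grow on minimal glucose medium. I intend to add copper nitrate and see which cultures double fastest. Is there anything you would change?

Go ahead as planned. The first thing I checked was your strain. In a host with functional Hap1, such as W303, extra ferredoxin can give no visible protection, possibly because the cells already have enough to spare. BY4741 is defective in that respiratory regulator and retains its antioxidant enzymes, so you already have the mild weakness this experiment needs.

Leave out doxycycline, and find a copper dose that clearly slows the empty-plasmid cells without arresting them, trying 0.6–1.1 mM first. Dilute exponential cultures to OD600 0.1 and follow them at 30°C, with and without copper, in at least three independent experiments. Convert each doubling time to a growth rate, ln(2)/doubling time, and compare it with the empty-plasmid rate. Also divide each gain by the fold overexpression from qRT-PCR, because your three genes will not be raised equally.

Any protective gene is a candidate, although it could be a pathway neighbor of the damaged protein. Follow it up by testing whether copper strips preloaded iron-55 from its product.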